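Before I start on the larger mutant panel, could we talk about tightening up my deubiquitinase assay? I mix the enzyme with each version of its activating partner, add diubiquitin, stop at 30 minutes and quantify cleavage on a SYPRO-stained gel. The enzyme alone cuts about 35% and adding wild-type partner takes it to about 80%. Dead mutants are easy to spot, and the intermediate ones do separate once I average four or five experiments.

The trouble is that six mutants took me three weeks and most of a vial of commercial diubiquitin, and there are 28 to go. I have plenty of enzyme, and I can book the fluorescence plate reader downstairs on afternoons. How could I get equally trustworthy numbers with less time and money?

I'd move to a continuous plate assay and compare initial rates. Going from 35 to 80% cleavage looks like 2.3-fold, but is nearer fourfold in rate if cleavage is first order, so your endpoint is compressing the differences.

Try ubiquitin-rhodamine 110 first, since it costs little per well. Start with 100 nM in 20 µL in black low-binding 384-well plates, reading at about 485/535 nm. Use your usual buffer with fresh DTT, 0.01% Tween-20 and 0.1 mg/mL BSA. Titrate the enzyme until the activated reaction stays linear for ten minutes. Preincubate with partner for 15 minutes and add substrate at the reader.

Spend the first afternoon checking that wild-type partner stimulates cleavage. If activation depends on the second ubiquitin, you'll need internally quenched diubiquitin of your linkage, which costs more but takes only picomoles per well.

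Then titrate wild-type partner and test each mutant at half-maximal and saturating concentrations, which helps separate weak binding from weak activation. All 34 fit on one plate in triplicate, with wild-type, enzyme-only and partner-only controls. Repeat on two more afternoons, using your six finished mutants as validation, and save the remaining diubiquitin for confirming the interesting ones.

If neither substrate works, stay with gels, but use less enzyme so that wild-type partner gives about 40% cleavage, and run 5 to 10 µL reactions from one master mix.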